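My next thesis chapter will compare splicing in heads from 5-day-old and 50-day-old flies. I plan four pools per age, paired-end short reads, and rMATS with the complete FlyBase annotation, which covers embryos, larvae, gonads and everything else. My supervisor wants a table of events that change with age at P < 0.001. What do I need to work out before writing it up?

rMATS builds candidates from the annotation, so isoforms that heads never express may lengthen my table with both real events and absent structures. I suspect the latter borrow changing reads from expressed isoforms. A strict P won't remove them all. I'll rerun the same alignments with only isoforms expressed at either age, match coordinates, and inspect split reads at every defining junction for about 20 significant calls unique to the full run. If extras are rare or well supported, I'll keep the full run. If many lack support, I'll use EventPointer BAM, which stays stable under surplus annotation.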